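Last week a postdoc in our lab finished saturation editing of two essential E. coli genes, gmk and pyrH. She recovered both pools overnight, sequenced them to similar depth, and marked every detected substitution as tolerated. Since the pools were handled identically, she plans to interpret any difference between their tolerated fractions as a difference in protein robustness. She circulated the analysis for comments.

Scoring presence straight after recovery assumes that lethal variants have already gone, and some will not have. They clear at a pace that depends on the gene, so identical handling does not cancel the bias. The slower pool will look more robust than it is.

She should expand both pools overnight, sample generation zero, and passage them in triplicate at an OD600 no higher than 0.5, moving about 1,000 edited cells per variant each time. Samples are due at 5, 10 and 15 generations, calculated as the sum of log2(final OD/starting OD).

The key step is to follow the fraction of edits with fewer than about ten reads, keeping depth comparable. Only when it has stopped climbing appreciably for both genes should she divide surviving substitutions by designed ones, using the same generation for each. That may take more than 15 generations. She should report the change from her first estimate, flag survivors that are steadily declining, and test any persisting catalytic substitutions individually.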